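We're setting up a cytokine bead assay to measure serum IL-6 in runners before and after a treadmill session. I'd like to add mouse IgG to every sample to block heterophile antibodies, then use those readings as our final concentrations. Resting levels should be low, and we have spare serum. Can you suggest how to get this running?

Test the additive first. Scantibodies blocking tubes falsely raise some children's LH results on the Beckman DxI 800, perhaps through mouse antibodies interacting with anti-mouse particles. Something comparable in your assay could distort the exercise response. Incubate 12 to 15 resting sera for one hour with IgG and, separately, with matching buffer, since one serum could miss an uneven effect. If any repeatably doubles only with IgG, switch to a differently designed assay. Otherwise proceed, retaining unblocked comparisons. Whenever blocking raises a reading, run both aliquots on that second assay and omit the increase unless it is confirmed.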